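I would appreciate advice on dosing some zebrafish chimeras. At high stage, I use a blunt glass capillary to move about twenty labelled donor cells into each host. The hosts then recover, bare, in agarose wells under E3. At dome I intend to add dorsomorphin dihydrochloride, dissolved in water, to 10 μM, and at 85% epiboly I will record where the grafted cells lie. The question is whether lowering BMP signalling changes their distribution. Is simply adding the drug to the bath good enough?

Yes, bath treatment is appropriate. Delivery becomes a concern when embryos are still inside their chorions, where one laboratory has reported much weaker dorsalization with this salt and dose. Your hosts are already bare for grafting, so that concern does not apply and you can proceed as planned.

Mix 5 μL of 10 mM stock into 5 mL of E3, and prepare a control bath with 5 μL of water. Use a thin agarose coating, or equilibrate the wells with the matching solution beforehand, so that the gel does not dilute the drug. Divide healthy hosts from each grafting session between the baths at dome, keeping them submerged in a wide, fire-polished pipette and carrying over little medium.

Incubate at 28°C in the dark, and image each group when it reaches 85% epiboly by morphology. Compare cell distributions with the host as your unit of replication. Raise a few treated hosts as well. Elongation at early somite stages and tail defects the next day will confirm the moderate dorsalization you should expect.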